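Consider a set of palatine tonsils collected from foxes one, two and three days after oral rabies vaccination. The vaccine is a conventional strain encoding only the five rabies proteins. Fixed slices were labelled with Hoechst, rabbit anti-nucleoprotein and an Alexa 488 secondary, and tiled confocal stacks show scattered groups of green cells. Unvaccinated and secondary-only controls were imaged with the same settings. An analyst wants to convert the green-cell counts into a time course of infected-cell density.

Begin with what makes a cell green. Let a surveyed volume V contain I cells with detectable nucleoprotein (N), so that the desired density is D = I / V. If a fraction f of these cells lacks the green signal, the count after excluding background is G = (1 − f)I.

Comparing a later day with day 1, for equal volumes, gives

G(later) / G(1) = [I(later) / I(1)] × [1 − f(later)] / [1 − f(1)].

Green counts therefore distort the trend whenever f changes with time. This happens when the colour comes from vaccine-encoded GFP in fox tonsils. Reporter and N agree on the first day, but from the second some strongly N-positive cells lack GFP, so f rises and later counts fall short.

Here the vaccine encodes no reporter. The colour comes from Alexa 488 on the antibody detecting N, so being green and having detectable N are the same observation. Hence f = 0 on every day, G = I, and D = G / V. The ordinary count is the right one, and it proceeds as follows.

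1. Fix a cytoplasmic intensity threshold using the two negative controls, and apply it across all days.
2. Survey systematically chosen slices, including their surface epithelium, over the depth that the antibody has reached.
3. Count each nucleated cell above threshold once. Look for cytoplasmic inclusions, and flag debris or signal restricted to phagosomes.
4. Obtain V by multiplying tissue area by analysed depth and summing over all surveyed fields, including those without foci.
5. Compute G / V for each fox and plot the values by day.

The resulting curve describes the density of cells containing viral antigen. Because N can persist, a claim that those cells are still producing virus would need separate evidence.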